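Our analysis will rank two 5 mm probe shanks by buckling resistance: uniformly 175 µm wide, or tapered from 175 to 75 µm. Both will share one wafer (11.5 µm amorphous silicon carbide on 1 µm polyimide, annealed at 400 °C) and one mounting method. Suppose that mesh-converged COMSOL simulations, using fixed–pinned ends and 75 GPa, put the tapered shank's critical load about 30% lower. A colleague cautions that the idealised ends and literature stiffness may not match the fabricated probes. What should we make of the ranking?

Your colleague's two concerns are worth separating by whether they affect the forces or their ratio. Critical load scales with Young's modulus, so if the annealed film differs from 75 GPa, both shanks change by essentially the same factor. Thickness matters more because it enters cubed, but the tapered shank would have to be roughly 13% thicker to close the gap, which is unlikely on one wafer.

End conditions can change the forces severalfold: a freely sliding tip carries about an eighth of the fixed–pinned load for a uniform beam. They also shift where bending concentrates, so the percentage penalty for tapering will vary. However, at equal length and thickness, the uniform shank is at least as stiff at every position. With the same supports, removing material cannot raise its critical load. Your result is also sensible in size, since the taper's mean width of 125 µm is about 29% smaller.

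Annealing the carbide and polyimide together may leave some curvature from stress mismatch. That would turn a sharp buckling threshold into progressive bowing and reduce the usable force. Both designs have the same layers and thermal history, though, so they should curl similarly, with no evident reason for their order to reverse.

You can trust the ranking: the uniform shank is more resistant to buckling. Treat 30% as the approximate difference for fixed–pinned ends, with a smaller gap likely if the tips slide. Rough ideal loads are 1.3 mN and 0.9 mN, and a compression test on mounted probes would be needed if you want dependable absolute values. Which inserts more successfully is a separate question, since the taper may also lower the insertion force.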